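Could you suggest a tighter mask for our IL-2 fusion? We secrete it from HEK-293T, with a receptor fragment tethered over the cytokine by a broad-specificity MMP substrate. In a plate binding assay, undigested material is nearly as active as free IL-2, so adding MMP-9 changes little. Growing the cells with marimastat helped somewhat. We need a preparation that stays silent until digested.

Your mask may be fine. These cells make MMP-2, -11, -15, -16 and -17, enough to activate such fusions almost fully, and marimastat suppresses that only partly.

First substitute a length-matched 3C protease linker. If that version also binds undigested, improve the mask. If it stays silent, delete all five MMP genes with Cas9, sequence each locus in single-cell clones, and produce your original fusion in a confirmed knockout.

Other groups have had mixed outcomes, so verify that background falls to the 3C level and that digestion restores binding.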